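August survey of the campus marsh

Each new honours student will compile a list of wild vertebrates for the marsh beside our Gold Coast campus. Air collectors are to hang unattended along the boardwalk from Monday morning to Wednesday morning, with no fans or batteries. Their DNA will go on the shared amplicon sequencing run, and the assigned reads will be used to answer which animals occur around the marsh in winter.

1. Take dry cotton gauze and reserve DNeasy Blood & Tissue. This choice matters most. Expect twice as many taxa, roughly, as from the smaller, differently mounted paraffin dressings with their best kit, Zymo Quick-DNA. Interference by paraffin is only one candidate explanation, alongside collector size and mounting.
2. Hang sixteen sterile 7.5 × 7.5 cm squares on steel rings for the two days. A dozen does not exhaust the available taxa.
3. Do not improvise with adhesive plate seals. They produce multiple non-specific bands, for reasons that remain unclear.
4. Extract squares whole, with one hour of lysis and two 50 µL elutions, incubating five minutes before the first elution spin. These are working settings, not demonstrated optima.
5. Amplify Mamm02 (with human blocker) and V12S-U separately for 40 cycles, pooling triplicates. A single pair leaves out about a third of their joint list.
6. Check stock before going out. Zymo nearly cancels cotton's benefit and MagMAX may yield no identified wildlife, so if Blood & Tissue is low, reorder it.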